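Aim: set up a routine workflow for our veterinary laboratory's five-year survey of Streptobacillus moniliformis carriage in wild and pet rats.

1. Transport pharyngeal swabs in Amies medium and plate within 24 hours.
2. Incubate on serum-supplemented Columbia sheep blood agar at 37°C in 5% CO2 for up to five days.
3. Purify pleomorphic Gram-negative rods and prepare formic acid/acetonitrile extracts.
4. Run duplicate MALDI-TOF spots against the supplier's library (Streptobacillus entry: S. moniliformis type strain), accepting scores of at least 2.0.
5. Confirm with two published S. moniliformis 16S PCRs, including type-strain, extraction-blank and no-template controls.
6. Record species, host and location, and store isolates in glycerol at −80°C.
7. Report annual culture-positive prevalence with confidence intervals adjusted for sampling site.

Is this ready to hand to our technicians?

The culture steps suit this fastidious organism. Serum-supplemented blood agar, carbon dioxide and five days of incubation should support growth, and the familiar inhibition by polyanethol sulfonate concerns blood culture bottles, which you are not using. Transport losses and overgrowth by pharyngeal flora will hide some carriers, but reporting culture-positive prevalence describes that limitation honestly.

Identification is less secure. A single library entry and older species PCRs work when S. moniliformis is the only Streptobacillus likely to be present, which is a fair approximation for laboratory and pet Norway rats. Wild catches may include black rats, which can carry the close relatives S. notomytis and S. ratti. These look much the same on plates and Gram stains. MALDI-TOF can only return a name that its library holds, so a relative might pass as S. moniliformis or score below 2.0 and be dropped. Duplicate spots would simply repeat either outcome.

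The two PCRs offer less independent confirmation than they appear to. Both target 16S, which is very similar across this genus, and primers designed before the relatives were recognised may amplify them too. Your controls show that the reactions work and are uncontaminated, but do not test discrimination between species. All three tests could therefore agree on the wrong name, though findings on whether relatives pass in this way differ between laboratories. Because the error would follow host species, it could distort comparisons between wild and pet rats or between sites. Frozen isolates would permit later correction, but nothing in the workflow would alert you before the annual figures went out.

I would make one change before handing this over: assign species by sequencing a housekeeping gene such as gyrB or groEL from every presumptive Streptobacillus isolate, including those below the MALDI threshold, and comparing it with type-strain sequences across the genus. I am fairly confident that the present workflow risks mislabelling relatives, although how often depends on which rats you catch. The remaining steps can go to the technicians as written.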